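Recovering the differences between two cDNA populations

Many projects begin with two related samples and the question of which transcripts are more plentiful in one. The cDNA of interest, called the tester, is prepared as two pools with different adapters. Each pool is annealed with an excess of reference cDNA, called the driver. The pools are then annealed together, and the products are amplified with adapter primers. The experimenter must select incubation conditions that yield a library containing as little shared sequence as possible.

Pair a long first hybridization with a more strongly driven second one, normally by tripling polyethylene glycol (PEG) from 5% to 15%. If that increase is impossible, limit the first to around 8 hours and tolerate more background.

The two choices are linked because the second hybridization works with whatever the first leaves unpaired. Time improves subtraction and normalization, but an abundant species dwindles to a single-stranded concentration near 1/(kt), where k is its reassociation rate constant and t is time. Eventually hardly any further pairing occurs. Joining two such pools does nothing to the total concentration, so few of the two-adapter duplexes needed for PCR appear. Ideal kinetics suggests a gently declining yield. Real PCR has a detection limit, and beyond about 18 hours the library may be lost outright. New driver cannot replace adapter-bearing strands, whereas crowding by PEG makes the existing ones anneal again.

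Begin with about 10 ng of each tester pool, separately mixed with 60 times as much driver in 5 µl of hybridization buffer containing 5% PEG 6000–8000. Overlay with oil, denature, and incubate at 68 °C for about 45 hours. Next, join the pools without a second denaturation. To their volume V, add V × (target − current)/(stock − target) of concentrated PEG, which comes to one quarter of V for a 55% stock. Continue for 24 hours. Finally, dilute, fill in the ends and amplify by nested suppression PCR.

Treat these times as starting values, since they derive from a single mammalian system and will shift with input, complexity, salt and PCR sensitivity. With unfamiliar material, cross several first-step durations with the presence or absence of extra PEG. Look for product first, then assay it alongside the input by dot blot or qPCR. Adopt the dependable condition that best enriches a tester-specific marker while leveling abundant and rare shared transcripts without eliminating them.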